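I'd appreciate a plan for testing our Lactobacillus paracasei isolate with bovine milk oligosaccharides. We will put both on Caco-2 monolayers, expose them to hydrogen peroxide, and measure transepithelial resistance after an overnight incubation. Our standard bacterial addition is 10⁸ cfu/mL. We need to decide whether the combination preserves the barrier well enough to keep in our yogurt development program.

Testing one generous dose is customary, but it could make you discard a useful pair. L. rhamnosus with these sugars protects T84 cells from toxin A best at a starting 10⁵ cfu/mL, and not at all above 10⁷. Your strain, cells and challenge may behave differently, so run tenfold inocula from 10⁴ through 10⁸, with and without oligosaccharides, directly on the monolayers without antibiotics. Compare the combinations with peroxide-only wells, choosing by resistance retained under challenge. Confirm and use a lower dose if it protects better, and keep 10⁸ if that does as well.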